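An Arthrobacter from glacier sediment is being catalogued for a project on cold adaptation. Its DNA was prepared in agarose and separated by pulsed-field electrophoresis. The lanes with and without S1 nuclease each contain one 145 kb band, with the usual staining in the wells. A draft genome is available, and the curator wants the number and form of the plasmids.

The stained untreated well could hold a circular plasmid. The untreated band contains whatever migrates unaided, and the S1 band contains that plus any newly opened circles of similar length. One plasmid and two can therefore give identical positions, making one a minimum.

To separate the contributions, blot both lanes and their wells with replicon-specific probes. A retained circle shifts from well to band, while the migrating plasmid marks both bands.

Some circles also migrate unaided, so cut once, far from the putative ends. Circles remain full length, whereas linear plasmids yield two shorter pieces.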